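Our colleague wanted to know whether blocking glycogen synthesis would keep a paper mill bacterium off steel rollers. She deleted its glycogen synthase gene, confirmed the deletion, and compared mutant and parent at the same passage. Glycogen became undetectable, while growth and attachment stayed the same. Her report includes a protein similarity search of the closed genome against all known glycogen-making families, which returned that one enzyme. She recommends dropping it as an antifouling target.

Her recommendation is sound. A knockout can mislead when a second copy of the enzyme makes little of the total product but controls the behavior. Lower product then says nothing about what inhibiting both copies would do. Reports of this differ among labs, so check each strain's genome for related proteins and other enzymes making the product.

She has done that and found only the enzyme she deleted. Her mutant therefore covers the whole family. Drop the target for attachment under these conditions, and move to the next candidate.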